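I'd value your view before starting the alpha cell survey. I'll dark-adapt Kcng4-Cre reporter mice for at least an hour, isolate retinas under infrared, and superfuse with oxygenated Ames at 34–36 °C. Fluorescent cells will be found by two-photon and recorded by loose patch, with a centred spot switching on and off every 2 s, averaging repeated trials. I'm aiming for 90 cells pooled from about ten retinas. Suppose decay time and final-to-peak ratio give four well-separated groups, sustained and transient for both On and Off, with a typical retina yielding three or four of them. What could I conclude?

Let's start with the numbers. Ninety cells from ten retinas gives us about nine per retina. If four types are equally common, we would catch all four roughly 70% of the time and three nearly all the remaining times, which fits your yield.

Now suppose that preparation health or adaptation made one On type sustained in some retinas and transient in others. Each retina should then give one On group and one Off group. We instead see three or four, and those with four contain both kinetics for both polarities under shared conditions. Differences between preparations therefore cannot reasonably explain the split.

Could something drift within a retina, such as adaptation from two-photon searching or gradual rundown? That can alter kinetics, but it would have to flip cells between two distinct states with almost no intermediates. Gradual drift should smear the groups, and warm, oxygenated Ames normally supports responses for hours. Plotting group against recording order is an easy check.

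We should also compare timescales. Transient firing decays over roughly 50 to a few hundred milliseconds, so a 2 s step leaves ample time to distinguish it from a sustained plateau.

We could therefore conclude that the Kcng4-labelled alpha cells comprise four functional classes under these conditions: On sustained, On transient, Off sustained and Off transient. Showing the cells by retina will make that case clearly. Dendritic stratification, markers and mosaics would then extend the physiological classification to anatomical cell types.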